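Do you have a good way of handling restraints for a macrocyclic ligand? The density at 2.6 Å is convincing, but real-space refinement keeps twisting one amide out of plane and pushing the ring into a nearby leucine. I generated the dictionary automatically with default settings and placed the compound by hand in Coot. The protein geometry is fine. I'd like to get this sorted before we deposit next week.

I'd suspect the dictionary first. Automatic generation can miss an amide plane, assign the wrong bond order, or turn one arbitrary ring conformer into torsion restraints that fight your density. Regenerate it with Grade2 or AceDRG from the chemist's SMILES, with explicit stereochemistry and the correct protonation, rather than from your coordinates. Treat the macrocycle as one residue if practical, so that ring closure doesn't depend on a separate link.

Then read the CIF. The amide needs a plane covering the carbonyl carbon, oxygen, nitrogen and both flanking carbons, with a sigma of about 0.02 Å, and a C–N bond near 1.33 Å. Its torsion should be 180° for trans or 0° for cis, with a sigma around 5°. Remove or loosen conformer-derived torsions on the rotatable ring bonds, while keeping the chirality restraints. Load the same file into Coot and your refinement program, and check that the atom names match.

The quickest diagnostic is to regularise the ligand alone, without the map. If the amide still twists, the restraints are probably at fault. If it flattens, suspect your starting conformation, because refinement rarely flips an amide within a closed ring. Try the amide flipped by 180°, and try both cis and trans, especially if it is N-methylated. Better still, generate a few hundred conformers with RDKit's macrocycle-aware ETKDGv3, fit them rigidly and refine the best few.

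If the clash remains, check the leucine rotamer, add hydrogens to both protein and ligand, and lower the map weight. Persistent strain may mean two conformations, or a different stereoisomer from the one you were given. As a fallback, restrain the ligand to your best chemically sensible fit, but don't just tighten everything until the problem is hidden.

Before depositing, run Mogul if you have it, and get the wwPDB validation report now. Real macrocyclic amides can twist by 10 to 20°, so a small, clash-free deviation is acceptable. Supply the final dictionary with the deposition.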